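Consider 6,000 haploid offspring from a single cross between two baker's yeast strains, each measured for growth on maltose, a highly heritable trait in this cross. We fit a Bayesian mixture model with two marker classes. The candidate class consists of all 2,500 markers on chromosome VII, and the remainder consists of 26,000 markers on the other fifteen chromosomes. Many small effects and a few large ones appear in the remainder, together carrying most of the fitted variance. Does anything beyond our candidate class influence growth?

Recall when outside effects in BayesRC mislead us. A causal variant sits in the annotation, markers outside are in linkage disequilibrium with it, and the model gives them the credit. That can displace hundreds or even thousands of tiny effects, and you need simulations on your own genotypes to learn how many.

Now look at where our boundary falls. The candidate class is an entire chromosome, and the offspring come from one cross, in which chromosomes assort independently. Every linked substitute for a candidate variant is itself a candidate. The remainder cannot stand in for chromosome VII, so we can read its variance in the ordinary way, without a leakage calibration.

First, run several independent chains, confirm that they agree, and tabulate the mean number of effects in each class and component.

Second, divide the candidate class's non-zero count by 2,500 and the remainder's by 26,000. The ratio of those rates is the enrichment. Give its posterior interval, because the number of very small effects is always uncertain.

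Third, obtain the variance shares. For a quick approximation, multiply the small, medium and large counts by 0.0001, 0.001 and 0.01, and compare the class totals. Since neighbouring markers in a cross are strongly correlated, take your reported figure from the variance of each class's fitted genetic values.

Fourth, locate the signal by summing inclusion probabilities over windows of, say, 50 kb. Neighbours share the evidence, so a region can be convincing when no single marker is. A well-supported large effect on another chromosome marks a locus that our candidate class missed.

Fifth, predict held-out offspring with and without the classes, to see whether singling out this chromosome helps.

Provided the chains have converged, our answer is yes. Loci on other chromosomes influence growth on maltose, and their strongest windows are the ones to follow up.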